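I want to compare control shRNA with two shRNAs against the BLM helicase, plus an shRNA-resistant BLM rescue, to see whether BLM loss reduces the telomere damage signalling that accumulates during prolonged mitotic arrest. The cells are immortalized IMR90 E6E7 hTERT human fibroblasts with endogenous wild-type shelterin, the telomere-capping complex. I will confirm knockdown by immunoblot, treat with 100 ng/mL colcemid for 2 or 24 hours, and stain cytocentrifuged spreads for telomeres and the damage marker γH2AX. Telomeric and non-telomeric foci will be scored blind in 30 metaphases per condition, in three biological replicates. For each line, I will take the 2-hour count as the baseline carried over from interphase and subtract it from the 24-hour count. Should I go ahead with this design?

BLM loss causes replication stress and telomere fragility, so depleted cells may enter mitosis with more γH2AX than controls. That could mask a reduction in signalling acquired during arrest, but each line has its own 2-hour baseline, which removes the inherited contribution. Saturation is unlikely to distort the subtraction, because a diploid metaphase has 184 chromatid ends and a few inherited foci leave nearly all of them available. The non-telomeric counts will show whether any change extends to damage signalling generally.

Knockdown could also slow proliferation, and cells collected after 24 hours of colcemid will have been arrested for varying lengths of time. With roughly steady entry into mitosis, however, a lower entry rate reduces early and late arrivals in proportion. It therefore yields fewer metaphases without much changing their average time in arrest. Substantially earlier escape from arrest would be needed to shift that average, and colcemid at this dose keeps the spindle checkpoint strongly engaged. E6 and E7 also disable the p53 and Rb responses that would otherwise tend to halt damaged cells before mitosis.

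An off-target hairpin effect could imitate a requirement for BLM, but two independent shRNAs are unlikely to share one, and resistant BLM would not be expected to reverse it. Since shelterin is endogenous and wild-type throughout, there is no engineered capping defect to bypass or exaggerate the contribution of BLM.

Finally, subtracting two means adds their variances. With 30 metaphases, each mean has a standard error below a fifth of the cell-to-cell standard deviation, and the low 2-hour counts should contribute little extra noise. Three biological replicates, scored blind, are reasonable for detecting a substantial reduction.

None of these concerns is likely to undermine the comparison, and there are good grounds for confidence that the design can show whether BLM loss reduces the telomere signalling that builds up during arrest. The experiment should go ahead as planned.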